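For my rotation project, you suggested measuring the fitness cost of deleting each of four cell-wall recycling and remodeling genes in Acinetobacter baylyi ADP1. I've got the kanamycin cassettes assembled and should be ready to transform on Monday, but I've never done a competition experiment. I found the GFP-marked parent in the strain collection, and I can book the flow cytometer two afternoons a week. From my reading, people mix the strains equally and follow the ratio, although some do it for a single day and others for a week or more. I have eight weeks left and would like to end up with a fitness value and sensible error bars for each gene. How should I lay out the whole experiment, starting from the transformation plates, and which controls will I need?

I'd compete three independent isolates of each deletion against the GFP parent for three days. Pick colonies as soon as they appear, including small ones, restreak once on kanamycin, check both junctions and loss of the gene by PCR, and freeze immediately. Start every assay from those stocks, because wall mutants can acquire suppressors quickly.

Grow competitors separately overnight without antibiotic, mix equally, and dilute 1:100 daily in your chosen medium at 30 °C. Count about 50,000 events on days zero and three, giving 20 generations between Monday and Thursday bookings. Use one day for very sick mutants and a week for tiny costs.

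Include unmarked parent against GFP parent to measure the marker cost, a neutral kanamycin insertion, and pure cultures for gating. ADP1 is naturally competent, so add DNase I to limit marker exchange. Check for chaining under the microscope, since a chain counts as one event, and back up affected strains with growth curves. A chaining mutant may improve with passage even without a detectable suppressor, so passage it and the parent five times and compare growth and chain lengths with the frozen stocks. If the defect fades, report both states and take the earliest as your best estimate.

Calculate the selection coefficient as the change in ln(mutant/reference) per generation, then subtract the neutral control's value. Repeat in three separate weeks, and calculate confidence intervals from the isolate means.

Allow two weeks for construction, one for a pilot, three for measurements and two for repeats and analysis.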